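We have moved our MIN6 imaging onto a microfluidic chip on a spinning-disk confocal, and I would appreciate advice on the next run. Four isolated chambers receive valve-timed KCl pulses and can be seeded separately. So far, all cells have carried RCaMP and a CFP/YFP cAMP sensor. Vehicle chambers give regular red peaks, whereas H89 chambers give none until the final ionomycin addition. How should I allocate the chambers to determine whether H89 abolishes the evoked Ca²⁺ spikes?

Give two chambers to cells co-expressing YC-Nano50 and RCaMP, one for vehicle and one for H89. Leave the cAMP sensor out of those cells, as YC-Nano50 needs the cyan and yellow channels. Run your existing combination under the same two treatments in the remaining chambers.

More RCaMP recordings alone cannot settle this. Early versions half-saturate near 1 μM Ca²⁺, so they can respond strongly to ionomycin yet miss modest spikes. YC-Nano50 half-saturates near 50 nM.

Use one valve program throughout, including buffer-to-buffer switches. Start H89 before stimulation and put it in every reservoir feeding the treated chambers. After background subtraction, express yellow/cyan ratio and red intensity relative to baseline, and make sure both register each vehicle pulse.

Count YC-Nano50 rises that follow KCl, recover afterward and exceed switching artifacts. Finding them beside a flat red trace means that spikes persist in the parallel chambers. If both signals are flat, exclude resting saturation of YC-Nano50 before reporting none detectable. This design will not quantify shrinkage or rule out H89 interfering directly with RCaMP.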